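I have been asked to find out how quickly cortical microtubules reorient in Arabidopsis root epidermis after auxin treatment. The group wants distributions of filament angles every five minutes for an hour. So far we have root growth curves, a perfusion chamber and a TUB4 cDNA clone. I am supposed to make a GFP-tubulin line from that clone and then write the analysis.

Every angle depends on resolving filaments, so the construct comes first. Wild-type GFP-TUB4 under its own promoter labels shoot microtubules but stays cytosolic in roots, which would leave my software measuring haze. Driving it with 35S would compromise seedling growth and survival.

I will change Thr166 to alanine, counting from tubulin's own initiator methionine. Removing this candidate phosphorylation site strongly improves incorporation in roots. GFP goes on the N-terminus of full-length TUB4(T166A), behind about 1.5 kb of native promoter.

Before adding auxin, I will screen about ten independent lines in the root epidermis for distinct filaments over a low background, and confirm them with tubulin antibody staining. I also need to compare elongation, skewing and cell-file twisting with untransformed seedlings, since a marker that causes helical growth could bias my starting angles.

Such lines reportedly grow normally, but that evidence is qualitative, and normal dynamics have not been established. I will therefore check the reorientation timing with an independent microtubule marker before quoting a rate.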